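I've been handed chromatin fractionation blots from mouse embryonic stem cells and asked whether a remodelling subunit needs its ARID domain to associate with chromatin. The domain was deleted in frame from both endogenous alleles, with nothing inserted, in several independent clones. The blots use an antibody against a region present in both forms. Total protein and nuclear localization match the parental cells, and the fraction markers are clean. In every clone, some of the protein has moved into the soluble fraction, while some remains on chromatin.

Could anything besides the missing domain be weakening the shorter form? With fusion proteins I would worry about the tag. It can cover a secondary binding surface without troubling the full-length protein, then cripple a deletion that depends on that surface. I would want the comparison repeated untagged or with the tag at the other end.

Here nothing was inserted at the locus, and the antibody detects the protein itself. This is already the untagged comparison, so there is no reason to build more constructs. The substrate is the cells' own chromatin, so I have no short probe that might hide contacts either.

I'll do the ordinary analysis. Using exposures in the linear range, I'll correct for the share of each fraction loaded and calculate chromatin signal divided by chromatin plus soluble signal. Then I'll compare the deletion clones with the parental cells and show the spread between clones.

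Since some protein stays bound, I'll write that the ARID domain contributes to chromatin association. Fractionation doesn't tell me whether it does so by touching DNA directly.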